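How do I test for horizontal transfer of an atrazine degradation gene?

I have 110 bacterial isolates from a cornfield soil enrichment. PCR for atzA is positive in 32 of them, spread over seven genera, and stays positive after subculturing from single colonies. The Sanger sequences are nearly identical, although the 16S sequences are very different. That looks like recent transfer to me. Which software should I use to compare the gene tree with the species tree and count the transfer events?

First establish which isolates carry atzA, because every false host could become a false transfer event. A little DNA from one real degrader, turning up in unrelated cultures, would also give you nearly identical sequences across genera. PCR can detect template a thousand to millions of times below carrier levels, sometimes after five single-colony passages, and Sanger reads cannot say whose DNA it was.

1. Prepare DNA from an early purified culture of every positive.

2. Measure abundance, which is the decisive step. Run replicate qPCRs on equal DNA inputs for atzA and a single-copy chromosomal gene, such as rpoB, with primers that suit your genera. Include a verified carrier, a noncarrier and an extraction blank.

3. Inspect the melting curves. For each assay, plot Cq against log10 template amount and calculate E = 10^(−1/slope).

4. Compute R = E_atzA^ΔCq_atzA / E_rpoB^ΔCq_rpoB, taking each ΔCq as carrier minus isolate. If you have no verified carrier, use quantified standards to obtain atzA copies per rpoB copy.

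5. Plot log R and look for groups. Values near 1 support carriage, though plasmid copy number can move them. Values around 0.001 or less, about ten or more cycles late, are trace signals. For intermediate values, test several separate colonies for mixture or gene loss.

6. Repeat the qPCR over about five passages. Stable carriers keep their level, while traces wander far below it or disappear.

7. Sequence the genomes of representative and ambiguous isolates. Expect atzA within recognizable flanks, at a depth similar to or above the chromosome's. Search the raw reads as well, since assemblies can drop plasmids.

The evidence behind these boundaries is narrow, so let your own clusters and genomes test them. A low value also won't reveal whether the source is extracellular DNA, rare carrier cells or laboratory contamination.

Then build your trees from the supported carriers alone. If they still span distant genera, you have a transfer question worth pursuing.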